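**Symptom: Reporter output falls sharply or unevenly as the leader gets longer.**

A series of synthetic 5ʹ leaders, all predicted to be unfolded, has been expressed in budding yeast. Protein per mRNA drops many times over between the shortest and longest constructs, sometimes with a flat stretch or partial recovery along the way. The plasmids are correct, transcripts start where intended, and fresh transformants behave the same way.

**Likely cause:** The added RNA may itself be inhibitory. Designing against base pairs skews composition and can introduce short cytosine-rich repressors of initiation. These build up with length, and a folding check will not flag them. Without them, and with a shared cap end, expect output to roughly halve between 50 and 500 nucleotides. Treat this as a loose guide from a single reporter in normal growth.

**Check:** List repressive motif counts for each construct, especially in segments where the curve bends. Note adenine-rich tracts, which mildly raise output. See whether the cap-proximal sequences differ, since that may change recruitment.

**Remedy:**

1. Remove known repressive motifs and upstream start codons from the entire leader, including junctions. Prohibiting consecutive cytosines is an untested fallback.
2. Use one cap-proximal block of about 45 nucleotides and one start context, lengthening only between them.
3. Confirm that every version remains unpaired within the full mRNA.
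4. Compare old and new leaders of equal length. Recovery points to sequence effects.

Apply both of the first two fixes, because their separate contributions are unresolved.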